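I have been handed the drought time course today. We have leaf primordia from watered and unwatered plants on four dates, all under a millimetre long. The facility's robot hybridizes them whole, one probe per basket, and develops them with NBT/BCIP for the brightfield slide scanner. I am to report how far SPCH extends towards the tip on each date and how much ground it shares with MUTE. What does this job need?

Both answers depend on the farthest expressing cells. Purple precipitate can miss scattered SPCH cells beyond the strong basal zone, shortening the domain and the overlap, and no scanner recovers stain that never formed. So I need different detection, even with one probe per basket. I will use a peroxidase-conjugated antibody and fluorescent tyramide, clear for two days in ClearSee with 1% Calcofluor White, and take confocal stacks from base to tip. With sense controls blank, I will set each boundary from the epidermal cells that contain clustered dots.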